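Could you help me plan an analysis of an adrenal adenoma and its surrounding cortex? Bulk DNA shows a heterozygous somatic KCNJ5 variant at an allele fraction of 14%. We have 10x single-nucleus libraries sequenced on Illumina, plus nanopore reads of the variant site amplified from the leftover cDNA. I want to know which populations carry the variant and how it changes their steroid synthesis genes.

Build two call sets, because barcode matching and consensus calling alone can yield far too many mutants. PCR chimeras and tag errors are possible, unproven causes. Illumina reads give separate evidence that a molecule existed.

1. List the Illumina barcode and UMI pairs assigned to KCNJ5 in retained nuclei.
2. Put variant-spanning nanopore reads with a matching barcode in a permissive set. Those matching a listed pair also form a strict set.
3. In each set, build quality-weighted UMI consensuses and combine them per nucleus.
4. Expect roughly 14% to 28% of genotyped nuclei to be mutant. If you get severalfold more, raise the read and UMI thresholds and recheck.
5. Identify carrier populations from strict calls only, leaving sparsely genotyped ones unresolved.
6. Compare steroid synthesis genes within those populations using permissive calls, since strict matching loses real molecules. Confirm that strict calls give the same effect directions.

If an unexpected lineage stays mutant under strict calling, test its DNA before removing it. Presumed negatives can be uncertain, as with microglia in cortical dysplasia, on which labs disagree.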